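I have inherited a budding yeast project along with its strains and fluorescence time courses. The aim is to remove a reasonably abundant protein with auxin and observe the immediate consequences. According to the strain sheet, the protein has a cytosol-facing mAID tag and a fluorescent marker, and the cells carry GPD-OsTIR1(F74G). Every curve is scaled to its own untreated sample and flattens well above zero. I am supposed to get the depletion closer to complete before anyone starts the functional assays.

The letters GPD on the strain sheet stand out, because they mean that the receptor comes from the very strong TDH3 promoter. The plateau is therefore unlikely to reflect a receptor shortage, and an excess could be causing it. Such high expression offers nothing over moderate expression, and it can worsen both final depletion and degradation without auxin. Scaling each curve to its own start would have concealed the latter.

First, I will rebuild the strain with integrated ADH1-OsTIR1(F74G) and make a weak RNR1 version alongside it. The original stays in the comparison, since the harm from excess receptor is known for only a few targets and I cannot assume its size for mine. Additional copies and localisation signals can wait.

Second, I will treat all three during growth with 0.5 µM adamantyl-auxin and collect samples at 0, 15, 30, 60, 90 and 120 minutes.

Third, I will restore the missing controls. Calling untagged fluorescence B, the receptor-free tagged signal N and the test signal F, I can report basal loss as 1 − (F(0) − B)/(N − B). What persists after auxin is (F(t) − B)/(F(0) − B).

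Fourth, I will look up the target's abundance. Near the 80th to 90th percentile, I can reasonably aim for a tenth remaining at 30 minutes and less than a twentieth at 60. A protein in the top 5% may require at least two hours, and the very most abundant may never clear, however much receptor I supply.

Fifth, I will keep the promoter that leaves least protein at assay time while preserving an acceptable starting level. For the final strain I will also swap mAID for mIAA7, which disturbs untreated levels by roughly 10% instead of 35%. Should basal loss still be too great, I will use the GEM-GAL system and give 800 nM estradiol shortly before auxin, avoiding overnight induction.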